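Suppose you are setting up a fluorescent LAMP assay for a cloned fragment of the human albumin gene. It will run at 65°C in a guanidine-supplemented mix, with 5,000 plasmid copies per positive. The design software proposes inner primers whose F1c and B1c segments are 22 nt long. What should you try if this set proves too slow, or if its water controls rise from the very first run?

Shorten both F1c and B1c before giving up on the site. Redesigning within the usual 20-22 nt and Tm 60-65°C can miss the best assay. Cutting these stems to 16-18 nt typically saves about a quarter of the time to threshold, although background may remain.

1. Order FIP/BIP pairs with both stems trimmed from their 5′ ends to 18, 16, 14 and 12 nt. Change nothing else, and keep the original pair as a control.
2. Calculate the nearest-neighbor Tm of each stem alone. Concentrate on 12-17 nt with Tm above 45°C.
3. Record fluorescence for 90 minutes from replicate positives and three or four water controls per pair.
4. If background persists, go down to Tm 35-40°C, remembering that stems near 10 nt can be markedly slower.

You need the whole series because the optimum differs between sets. Some gain no speed, and some gain background at particular lengths. The effect on detection limit is unknown, so compare against the original before any low-copy use. Keep the fastest pair whose worst water control shows minimal signal, and change site if none is adequate.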